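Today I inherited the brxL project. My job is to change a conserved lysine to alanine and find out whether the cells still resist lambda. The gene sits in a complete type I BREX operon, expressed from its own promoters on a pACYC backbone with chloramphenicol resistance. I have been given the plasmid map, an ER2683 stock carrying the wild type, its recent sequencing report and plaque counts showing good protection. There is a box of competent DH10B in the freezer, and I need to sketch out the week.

My first decision is which cells receive the assembly. The DH10B is convenient, but this plasmid will express a whole defence system in whichever cell takes it up. If that cell tolerates it badly, the colonies I get may be the ones carrying broken copies. High competence, recA deficiency and a lack of methylation-dependent restriction do not rule that out. Moving the plasmid afterwards would simply carry the damage along, and I would blame my lysine for the lost protection.

The records show that the operon stays intact and works in ER2683, so I will make that strain competent and accept fewer colonies. Without those records, I would try a wild-type assembly in several strains and compare the fractions of intact, active clones.

I will introduce the substitution into a plasmid holding only brxL and confirm it there. Then I need three PCR products: the mutant gene and two overlapping pieces covering the rest of the operon plasmid. I will gel-purify them, assemble them and put the reaction straight into ER2683, plating on 25 µg/mL chloramphenicol after recovery. An unmutated assembly will run alongside.

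Several colonies will go for whole-plasmid sequencing, because junction reads leave most of the operon unseen. Verified stocks will stay in ER2683. If varied lesions appear in both builds, I will change host before screening more. Lesions only in the mutant would implicate the substitution, and one repeated error would send me back to my template and primers.

For the plaque assays, I need mutant, wild type, empty vector and a brxL deletion, each from at least three independent cultures. Protection is the empty-vector titre divided by the test titre.

I cannot be sure DH10B would fail here, since the evidence is limited and harm to the host is only a plausible explanation. Using the proven strain costs me very little.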